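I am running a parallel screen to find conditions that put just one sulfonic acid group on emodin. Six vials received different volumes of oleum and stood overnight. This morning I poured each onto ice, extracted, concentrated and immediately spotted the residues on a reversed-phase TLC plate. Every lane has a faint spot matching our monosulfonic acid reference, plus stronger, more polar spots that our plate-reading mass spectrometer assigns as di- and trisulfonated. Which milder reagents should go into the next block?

Lanes like these arise when a reversible reaction is sampled just after its sulfur trioxide has been removed, while the products are still changing. Before screening again, stir each unneutralized residue in acetonitrile/hexane at room temperature. Emodin's extra sulfonic acid groups all come off in roughly three hours, leaving one monosulfonic acid and no lasting disulfonated isomer. Your existing conditions may therefore already work. Spot both layers and any solid at one and three hours, alongside emodin to detect overshoot. Confirm product growth against an internal standard, and purify once the polysulfonated spots vanish.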